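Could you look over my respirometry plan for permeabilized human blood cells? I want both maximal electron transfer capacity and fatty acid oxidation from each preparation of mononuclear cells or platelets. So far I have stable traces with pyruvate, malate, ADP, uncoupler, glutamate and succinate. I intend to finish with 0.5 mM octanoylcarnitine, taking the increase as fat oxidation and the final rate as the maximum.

Split each preparation between two chambers. In these cells, 0.5 mM octanoylcarnitine can lower uncoupled oxygen flux, so your final rate could understate capacity, and the step cannot measure fat oxidation.

In one chamber, omit octanoylcarnitine and read capacity at your existing uncoupled plateau. Keep the other coupled, adding ADP, 0.1 mM malate, octanoylcarnitine and then cytochrome c. Fatty acid oxidation is the flux after cytochrome c minus the low-malate flux.

Only representative traces document the inhibition, so check it by comparing octanoylcarnitine and vehicle injections at the uncoupled plateau.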